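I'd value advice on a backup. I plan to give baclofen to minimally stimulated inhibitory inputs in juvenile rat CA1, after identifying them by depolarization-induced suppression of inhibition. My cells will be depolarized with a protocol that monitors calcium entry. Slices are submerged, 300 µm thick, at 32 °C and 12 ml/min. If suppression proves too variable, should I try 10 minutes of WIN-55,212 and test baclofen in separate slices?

Inadequate calcium entry is the first suspect with that screen, but you'll be monitoring it. Your backup, though, assumes that a reagent which persists after long exposure must persist after any exposure. Fatty compounds probably owe their staying power to gradual uptake by tissue, so brief contact may behave differently. By splitting WIN and baclofen between slices, you would lose the identity of every input that receives baclofen, perhaps needlessly.

Try WIN on the same input, as a pulse just long enough to classify it. With your perfusion, 1 µM for 2 minutes reduces sensitive inputs by about two fifths on average, and roughly 5 minutes of plain washout brings them back. No antagonist is needed. The evidence is sparse, so leave the flow and pulse length unchanged, and wait for a stable return to baseline in each recording before starting baclofen.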